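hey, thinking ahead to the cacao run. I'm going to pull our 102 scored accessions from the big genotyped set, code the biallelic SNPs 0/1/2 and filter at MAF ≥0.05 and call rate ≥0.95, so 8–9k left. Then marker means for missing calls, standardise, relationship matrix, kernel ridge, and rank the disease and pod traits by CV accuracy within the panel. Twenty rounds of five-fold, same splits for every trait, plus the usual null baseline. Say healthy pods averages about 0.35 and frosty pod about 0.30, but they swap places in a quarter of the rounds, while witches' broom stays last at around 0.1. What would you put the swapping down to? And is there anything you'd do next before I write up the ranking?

Each fold trains on about 82 accessions and tests on about 20, so I'd expect reshuffling to move the scores. A lead of 0.05 that reverses a quarter of the time implies a round-to-round standard deviation of roughly 0.07 for the difference, or about 0.05 per trait if they move independently. That seems reasonable for this panel size.

Could mean imputation be blurring things enough to matter? It pulls poorly genotyped accessions towards the centre, but your filter caps missing calls at 5% per marker, and the average will be lower. Across 8,000–9,000 markers, relationships should barely move. It would take heavy missingness concentrated in influential accessions to alter the ranking, and nothing here suggests that. The same calls are also missing in every round and for every trait, so I wouldn't blame them for the swapping.

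What does run out is independent information. Twenty rounds steady the averages, but they reuse the same 102 accessions, leaving each accuracy with a sampling error of roughly 0.09. Against that, 0.05 is small, whereas the 0.20–0.25 gap to witches' broom is more substantial. Extra rounds won't shrink that uncertainty.

I'd put the swapping down to ordinary split-to-split noise between two similarly predictable traits, and go ahead with the write-up without changing the imputation or model. Report healthy pods and frosty pod as effectively tied, with witches' broom consistently lowest within this panel. Label the spread across rounds as split variability, and use your planned null to say whether 0.1 beats chance, which it probably won't.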